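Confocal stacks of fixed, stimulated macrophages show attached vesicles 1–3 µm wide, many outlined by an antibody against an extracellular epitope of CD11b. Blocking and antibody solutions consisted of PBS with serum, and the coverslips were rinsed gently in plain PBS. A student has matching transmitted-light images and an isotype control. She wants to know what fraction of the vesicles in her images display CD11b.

A vesicle scores positive when it carries the protein and antibody reaches it. Internal targets require permeabilization, and detergent can strip large vesicles from fixed cells, so those targets demand unusually mild treatment. Here the epitope faces outward and no solution contained detergent. Antibody therefore had access, and detergent stripping cannot have occurred.

The ordinary calculation follows. Identify N vesicles in transmitted light, count the P whose fluorescence exceeds the isotype threshold, and report P/N for each coverslip. Her staining needs no change.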